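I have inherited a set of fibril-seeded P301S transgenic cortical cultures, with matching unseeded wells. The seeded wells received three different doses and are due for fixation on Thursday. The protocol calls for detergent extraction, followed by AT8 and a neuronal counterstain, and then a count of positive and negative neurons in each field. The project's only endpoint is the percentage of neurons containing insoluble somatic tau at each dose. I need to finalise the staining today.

Would extraction lose anything I need? It can hide diffuse, seed-induced AT8 staining, which matters when inclusion-negative neighbours serve as healthy controls for function. Reports on that are mixed, so a functional project would need its own unextracted pilot.

Here, though, I am counting insoluble aggregates, and removing soluble tau is exactly what that requires. I will extract as written, keep imaging settings identical, check background in the unseeded wells and count blind to dose. Negative cells will be reported as lacking insoluble somatic inclusions.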